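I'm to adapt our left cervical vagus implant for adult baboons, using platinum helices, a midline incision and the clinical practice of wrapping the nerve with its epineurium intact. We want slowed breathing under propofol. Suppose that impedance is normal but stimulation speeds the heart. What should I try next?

We would be trusting one species' anatomy to tell us what lies inside another's nerve covering. An electrode can excite everything it surrounds, so an unnoticed neighbour with the opposite action can overturn the response.

In rhesus macaques, the sympathetic trunk can adjoin or merge with the vagus, and cuffing both can apparently turn cardiac slowing into acceleration. For baboons this is only my suspicion, but if it holds, I'd be blaming the vagus for another nerve's work. Impedance couldn't tell me.

Before adding current, I'll trace the trunk under magnification along about 3 cm. If it adjoins, I'll dissect it off, and if it's fused, I'll open the shared covering and part the nerves, sparing the fascicles. Then I'll reseat the cuff and repeat 30-second trains during spontaneous breathing. Rhesus breathing slows with little cardiac change, though baboons may differ. If capture was responsible, the tachycardia should disappear.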